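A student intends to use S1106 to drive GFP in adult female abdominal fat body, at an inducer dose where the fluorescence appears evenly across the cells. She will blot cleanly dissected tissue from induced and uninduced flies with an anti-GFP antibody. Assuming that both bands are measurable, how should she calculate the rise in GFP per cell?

A lysate averages its cells. If a fraction f of similar cells rises R-fold while the rest stay put, the band ratio is B = fR + (1 − f).

B and R diverge when only some cells respond, which is why a protein such as activated AOP needs its own stain even with a uniform reporter. Here, however, the blotted protein is the evenly distributed GFP itself. Thus f = 1 and B = R. She should normalise unsaturated bands to loading and use their ratio as the per-cell estimate.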